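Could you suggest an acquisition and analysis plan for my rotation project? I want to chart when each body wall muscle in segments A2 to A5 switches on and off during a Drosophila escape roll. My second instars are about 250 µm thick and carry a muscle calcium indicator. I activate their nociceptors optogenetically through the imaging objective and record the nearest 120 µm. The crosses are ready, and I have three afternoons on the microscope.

Larvae roll toward the side that receives nociceptive input, so your trigger appears to decide which part of the movement you see. Muscles shorten as they enter the C-bend and relax as they emerge on the other side, and your section holds only one of those sides. With stimulation through the objective, roughly 80% of rolls will show contraction. Your chart would have plenty of evidence for switching on and little for switching off.

1. Use nociceptor activation for recruitment. For relaxation, allow about six rolls per usable movie, or set up a cross now to activate the downstream Goro command neurons, which can provide both views.
2. Acquire at about 60 frames per second, as one turn lasts around 1.6 seconds.
3. Give every roll two separate labels, one for direction and one for visible phase. Report totals before discarding anything, and keep contracting and relaxing movies apart. Equal clockwise and counterclockwise totals do not establish equal phase coverage.
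4. Require both brightening and shortening to call a muscle active. Track a few recognizable muscles and confirm that ΔF/F climbs toward the bend.
5. Convert time to phase = (t − t0)/T. Here t0 is when the ventral midline of a middle segment is centered, and T is the time until it returns there.
6. Take onsets from contracting movies alone. Muscles blur together within the bend, so losing sight of one does not give its off time.

Homologous muscles in A2 to A5 should fire nearly together, with recruitment running ventral to dorsal on one side and dorsal to ventral on the other. Opposite directions should mirror each other. List quiet muscles as undetected in the visible phase.

The 80% figure comes from one preparation, and stronger excitation of nearby nociceptors is only the likely cause. Check your own proportion after the first afternoon.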